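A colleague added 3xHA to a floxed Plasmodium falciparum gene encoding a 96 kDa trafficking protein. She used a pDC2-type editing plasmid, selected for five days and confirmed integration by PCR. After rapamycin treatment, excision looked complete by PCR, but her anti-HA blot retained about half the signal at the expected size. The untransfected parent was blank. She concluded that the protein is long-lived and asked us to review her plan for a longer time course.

Identify the remaining band first. These plasmids can encode 3xHA-Cas9, which may outlast selection and give bands near 168 and 95 kDa, the latter a presumed fragment. Her parent lacks both, so it cannot expose them. She should check the map, then run a longer gel with stage-matched parent, DMSO and rapamycin samples, plus a line whose only HA protein is the same Cas9. That control must show the 168 kDa band. She should quantify only a band absent from both controls and lost after excision. Her knockout may already be complete.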